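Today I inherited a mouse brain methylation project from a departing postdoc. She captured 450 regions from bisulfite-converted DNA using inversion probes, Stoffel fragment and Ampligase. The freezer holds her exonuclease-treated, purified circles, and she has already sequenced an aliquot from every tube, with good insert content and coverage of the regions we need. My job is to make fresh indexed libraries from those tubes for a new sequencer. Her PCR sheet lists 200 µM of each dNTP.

My first thought is whether that much nucleotide could cost me inserts. It can during capture, while Stoffel fragment and Ampligase are making circles and correct products compete with empty and chimeric ones. If I were capturing fresh DNA, I would start at 5–50 nM and fill for 16 hours near 50 °C. I would test that by sequencing a small titration, because it does not work equally well for everyone.

But these circles are already closed and purified, and their contents have been checked. The dNTPs I add now cannot change what was sealed into them. All that remains is PCR, which needs far more nucleotide than gap filling and would yield almost nothing at nanomolar levels.

So I will use her 200 µM. I will confirm that the indexing primers suit the new instrument, set the cycle number by qPCR on a small aliquot, and amplify with a water control. After cleanup, I will check fragment size, quantify and pool the libraries, then compare the new methylation calls with hers.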